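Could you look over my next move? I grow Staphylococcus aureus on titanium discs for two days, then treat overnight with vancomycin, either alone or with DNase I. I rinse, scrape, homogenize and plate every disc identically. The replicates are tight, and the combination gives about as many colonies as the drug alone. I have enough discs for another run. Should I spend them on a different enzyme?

First, repeat the experiment with vehicle and DNase-only arms added, and put the homogenates you plate under a microscope. Staphylococcal clumps can survive homogenization, and each makes just one colony. If DNase cuts the living cells per clump fivefold, it can cancel an extra 80% kill on your plates, however tight the replicates.

Count the treatment fluid and rinses as well as the discs. A rise with DNase alone suggests dispersal, although no rise does not exclude it. From mean log10 counts, calculate (combination − vancomycin) − (DNase − vehicle), with its confidence interval. A negative value supports added killing, provided dispersal inflates counts similarly with and without the drug.

If clumping differs, wash out the vancomycin and mildly sonicate half of every sample. Use a setting at which counts plateau and an already dispersed culture loses no viability, then confirm that particle sizes match. These corrections are reasoned rather than established, so validate them on your discs.

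Change enzymes if counts still tie at matched dispersion. For now, you have shown neither benefit nor its absence.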